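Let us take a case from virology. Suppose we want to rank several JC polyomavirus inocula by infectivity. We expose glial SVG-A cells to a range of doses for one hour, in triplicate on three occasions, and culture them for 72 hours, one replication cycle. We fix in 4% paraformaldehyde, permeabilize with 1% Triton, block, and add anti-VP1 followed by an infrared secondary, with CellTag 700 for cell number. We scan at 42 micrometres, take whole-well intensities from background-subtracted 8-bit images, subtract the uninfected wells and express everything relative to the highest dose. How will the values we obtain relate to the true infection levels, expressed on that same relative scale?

Whole-well intensity is approximately the number of infected cells multiplied by their mean VP1 signal, plus background. Individual nuclei need not be resolved for their light to be summed, so the 42 micrometre scan is adequate. The question is whether signal per infected cell changes with dose. At 72 hours there has been little opportunity for secondary spread, and all wells contain the same cell type at a similar stage of infection. Cell-to-cell variation averages out over many cells. Multiple infection could brighten cells at the top dose, but this becomes substantial mainly when a large share of susceptible cells is infected, and JC virus generally infects these cultures inefficiently.

Background and clipping are the other candidates. Uninfected wells remove the shared nonspecific signal, leaving uncertainty that matters chiefly at the weakest doses. An 8-bit image has only 256 levels per pixel, but a well contains thousands of pixels, so rounding matters little. Compression would require an appreciable share of the signal to lie in saturated pixels, which is readily seen and avoided with common, unsaturated settings. Extensive lysis is unlikely this early, and CellTag would reveal cell loss.

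The values should therefore track the true relative infection levels closely, lying near the line of identity: a well with half the infection of the highest dose should read about 0.5. The inocula can be ranked against a common reference, with the least precision near background. The values express relative infection, and an absolute percentage of infected cells would require calibration by counting.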